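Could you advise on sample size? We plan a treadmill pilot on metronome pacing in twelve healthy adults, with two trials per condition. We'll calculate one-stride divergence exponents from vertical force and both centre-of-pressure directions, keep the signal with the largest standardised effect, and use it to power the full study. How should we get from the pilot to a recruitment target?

Your target depends on a contest among different signals under a single analysis rule. Such a rule can pick the winner by suiting one entrant. In neuroscience, recordings of navigation cells beat simple simulations for clarity of pattern when the busiest moments are analysed, yet lose when moments are drawn at random.

Your equivalent is the stride window. It lowers the vertical slope by taking in plateau, and stops partway up the other curves. I can't predict how that changes the effect sizes, but you could keep the wrong signal and recruit for a partly artificial effect.

Settle the fitting first. The fast rise in log divergence ends near 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral centre of pressure, and later for anteroposterior, regardless of what their periods suggest. Plot the pilot curves until they flatten, and fit the 10–90% portion of each rise, provided that it isn't mainly slow creep. Don't assume that this reduces variance, as that hasn't been shown. Repeat with modestly shifted thresholds, choose a signal whose effect persists, and calculate recruitment from the spread of its within-person differences under that same fitting rule.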